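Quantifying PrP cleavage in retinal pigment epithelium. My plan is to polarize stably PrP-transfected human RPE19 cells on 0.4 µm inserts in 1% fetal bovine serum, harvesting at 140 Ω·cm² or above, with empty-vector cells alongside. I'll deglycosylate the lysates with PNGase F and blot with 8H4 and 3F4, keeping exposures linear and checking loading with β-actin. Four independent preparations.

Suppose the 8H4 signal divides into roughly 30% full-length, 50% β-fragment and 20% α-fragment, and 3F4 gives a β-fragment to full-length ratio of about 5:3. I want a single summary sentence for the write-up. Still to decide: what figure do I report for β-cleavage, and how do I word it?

The choice of figure depends on what each antibody can see. The 8H4 epitope lies in the C-terminal domain and is retained in full-length PrP, the β-fragment (C2) and the α-fragment (C1), so this blot supplies the total. The 3F4 epitope, around residues 109–112, survives β-cleavage near residue 90 but is destroyed by α-cleavage. The 3F4 ratio of 5:3 therefore matches the 8H4 ratio of 50:30 and supports the band assignment. Converting it to five eighths, or about 63%, would overstate the β share by leaving the α-fragment out of the denominator.

A cultured, transfected line might process PrP differently from living retina, and the difference could be appreciable. That would matter for a claim about native tissue, but it does not alter the measurement in these cells, so naming the system in the sentence is sufficient. Overlapping glycoforms or saturated bands could distort the proportions, but PNGase F treatment and linear exposures address both, and the agreement between antibodies leaves little reason to suspect a large error.

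The figure to report is about 50%, taken from 8H4 and expressed as a share of cell-associated PrP at steady state, since lysates measure neither cleavage rate nor shed material. A suitable sentence is: “In polarized, PrP-transfected human RPE19 cells, the β-cleavage fragment accounted for approximately 50% of total cell-associated PrP detected by 8H4 after deglycosylation, compared with 30% full-length PrP and 20% α-fragment, and 3F4 gave a concordant β-fragment to full-length ratio of approximately 5:3 (four independent preparations).”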